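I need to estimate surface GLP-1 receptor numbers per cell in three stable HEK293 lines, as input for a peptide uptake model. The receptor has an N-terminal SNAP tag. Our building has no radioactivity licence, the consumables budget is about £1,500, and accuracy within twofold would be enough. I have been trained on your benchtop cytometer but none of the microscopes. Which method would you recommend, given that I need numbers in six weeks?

I'd use the benchtop cytometer with a cell-impermeant SNAP dye and calibration beads. One dye per receptor makes twofold accuracy realistic, and it should fit your budget.

1. Order SNAP-Surface Alexa Fluor 488 and matching Alexa Fluor 488 MESF beads now, as delivery may be the slowest step.
2. Titrate the dye from about 0.2 to 5 µM for 30 minutes at 37 °C on your highest expresser. Include a 60 minute sample to confirm that labelling plateaus.
3. Label all three lines and parental HEK293 at saturation, without agonist. Wash three times, detach with EDTA (trypsin can cleave the receptor), and keep cold.
4. Acquire 10,000 live singlets using a far-red viability dye, and run the beads at identical fluorescence settings.
5. Convert mean fluorescence to MESF and subtract the parental value to estimate receptors per cell. Repeat on three days.

Allow two weeks for delivery, one for optimisation and two for measurements, leaving one spare. Incomplete labelling and changes in dye brightness on the tag are the main uncertainties. Keep the histograms, since a negative subpopulation matters for uptake modelling. Expression can vary widely in uncloned pools, even Flp-In ones, so give the model the measured distribution unless you see one tight peak.

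If a line is too dim, use the Alexa Fluor 647 equivalents, provided there's a red laser, and switch viability dye. For an independent check, compare labelled lysates with labelled, purified SNAP protein by in-gel fluorescence.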